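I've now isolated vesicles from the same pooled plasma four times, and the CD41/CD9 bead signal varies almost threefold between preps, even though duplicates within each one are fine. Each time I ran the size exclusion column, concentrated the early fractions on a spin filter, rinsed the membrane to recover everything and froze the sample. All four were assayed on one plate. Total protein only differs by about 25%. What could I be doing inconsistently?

My best bet is the spin filter step, particularly the rinse. Vesicles stick to membranes, and recovery depends on how far you concentrate and how vigorously you rinse. Total protein can hide this because much of it comes from lipoproteins and other plasma proteins. Use one filter type, such as 10 or 100 kDa regenerated cellulose, stop at a fixed volume and never spin it dry. Rinse identically, say ten gentle strokes with 100 µL PBS, then bring every prep to the same final volume. Check what you rinse with too, since detergent or foaming can damage vesicles. Tween-20 at percent levels can raise signal, probably by making fragments that still carry both markers, so if you used it, your highest reading may not mean the best recovery.

Next is plasma handling, which becomes my first suspect if the pool wasn't platelet depleted or was repeatedly thawed. Residual platelets release CD41/CD9 positive fragments on freezing. Use single-use aliquots, thaw at 37 °C and clear them identically. For future pools, spin twice at 2,500 g for 15 minutes before freezing.

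Fraction collection could also be drifting, because one fraction's shift can lose much of the vesicle peak. Keep the load constant, collect by volume from the moment of loading and clean the column consistently. Finally, the preps have been frozen for different times, so see whether signal tracks age or thaw count. If it does, store single-use aliquots at −80 °C in low-binding tubes with 0.1% BSA, added after sampling for protein.

To find the step, process three plasma aliquots on one day. Save some of each as cleared plasma, pooled fractions, concentrate, separate rinse and concentrate frozen and thawed once. Assay everything together at two dilutions and multiply by dilution and volume to compare total recovery. The stage where the three diverge is the one to fix. If they agree throughout, look at storage or differences between days.

Should the pooled fractions already read comfortably above blank, simply drop the filter. Either way, load the assay by equivalent starting plasma volume, since normalizing to protein won't correct vesicle losses.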